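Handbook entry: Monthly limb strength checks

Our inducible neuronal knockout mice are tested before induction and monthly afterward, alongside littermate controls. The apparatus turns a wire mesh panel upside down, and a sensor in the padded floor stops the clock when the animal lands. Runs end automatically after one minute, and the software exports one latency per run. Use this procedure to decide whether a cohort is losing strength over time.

1. Film every run with feet and tail in view, and score movement time, hind paw hooking and tail wrapping. The sensor gives a climbing mouse and a weak, anchored mouse the same latency, so a flat monthly curve can conceal a large decline, whatever the cohort size.
2. Schedule a rod test too, because you cannot repeat the baseline later. Mount a metal rod, 3 mm thick and about 90 cm long, between posts roughly 60 cm above padding. This removes the mesh's many footholds.
3. Let each mouse grasp it for three trials of up to 60 seconds. Log falls, hind paw lifting and travel, since impaired mice tend to dangle while healthy ones inch along.
4. Count reaching a post as success, or quick escapes will resemble weakness.
5. Compare groups trial by trial, because only controls may improve. Use Welch's test, or censor successes if they are common.
6. Confirm that most practiced controls succeed and that times agree with the footage, as the supporting evidence is narrow. Failure can also reflect poor coordination or trunk control.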